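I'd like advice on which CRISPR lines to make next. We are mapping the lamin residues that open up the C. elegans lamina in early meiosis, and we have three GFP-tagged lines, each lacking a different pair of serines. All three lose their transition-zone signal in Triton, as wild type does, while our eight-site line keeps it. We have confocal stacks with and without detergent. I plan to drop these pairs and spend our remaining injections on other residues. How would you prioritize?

Keep all three pairs on your list until you have analyzed the detergent-free stacks. With only two serines missing, phosphorylation elsewhere may still let Triton remove lamin, even though its normal movement into the nuclear interior has failed. Choosing by extraction alone could discard the residues you want.

1. Select one equatorial plane per mitotic or transition-zone nucleus, since projections blend rim and interior.
2. Use mean intensities to calculate Q = (rim − background)/(interior − background).
3. For every gonad, calculate D = mean transition-zone Q/mean mitotic Q.
4. Test each line's D directly against identically tagged wild type, counting gonads as replicates. Wild type should lie below 1.

Let those results guide the injections. A pair whose loss pushes D toward 1 contributes to loosening, probably with other sites, so prioritize its single substitutions and combinations containing it. A pair that looks normal in both assays belongs in a larger combination before you abandon it.

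The ratio's extra sensitivity rests on few mutants and has no established cutoff. Use the variation among your gonads to decide whether you need more images first.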